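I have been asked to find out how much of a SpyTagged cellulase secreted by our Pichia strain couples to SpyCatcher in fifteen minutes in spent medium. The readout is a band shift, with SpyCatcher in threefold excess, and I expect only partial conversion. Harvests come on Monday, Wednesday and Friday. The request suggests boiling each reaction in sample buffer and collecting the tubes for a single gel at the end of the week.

Monday's tube would hold both unreacted partners for four days. Coupling can apparently continue after boiling in SDS, perhaps through SpyCatcher refolding, so the oldest harvest could look best simply because it waited. I will run a gel each harvest day instead. At fifteen minutes I will add SDS buffer, heat at 95 °C for five minutes and load immediately, measuring loss of the unshifted band against equally loaded unreacted cellulase. Evidence for the effect is limited, so I would allow storage only after checking that stored aliquots match one run fresh.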